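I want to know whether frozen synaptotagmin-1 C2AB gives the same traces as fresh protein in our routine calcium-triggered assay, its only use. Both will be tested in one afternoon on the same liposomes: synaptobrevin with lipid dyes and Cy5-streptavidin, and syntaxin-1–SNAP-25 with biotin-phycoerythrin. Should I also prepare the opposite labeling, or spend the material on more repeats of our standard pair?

Liposome batch variation is the usual worry, but your two samples will share their liposomes.

They will also share one labeling scheme, and repeats cannot expose an effect of something fixed throughout. With C2AB, your scheme can give much larger lipid and content signals than its opposite. Anyone translating those amplitudes into an extent of fusion would need both.

That effect may well be present, but you are asking only whether frozen protein reproduces a trace in this very assay. Nothing that the opposite labeling showed could change that answer. Use the standard pair and take the extra repeats. Match the protein concentrations, alternate fresh and frozen samples, and compare their rates and amplitudes against a tolerance chosen beforehand.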